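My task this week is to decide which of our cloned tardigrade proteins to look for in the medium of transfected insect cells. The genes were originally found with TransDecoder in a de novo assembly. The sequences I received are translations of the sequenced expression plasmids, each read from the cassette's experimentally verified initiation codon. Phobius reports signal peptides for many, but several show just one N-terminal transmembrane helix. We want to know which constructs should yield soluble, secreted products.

The mention of TransDecoder makes me pause over those single helices. When software places a start upstream of the one a cell uses, it adds imaginary residues, and Phobius may then label a real signal peptide as membrane-spanning. The remedy in that case is to cut back to the last methionine before the helix and resubmit the sequence.

My sequences, however, run from the verified initiation codon of each plasmid. Whatever precedes a helix will actually be translated in our cells. Deleting it on the computer would give me a prediction for a construct that we do not have. Where the tardigrade itself begins each protein is a separate question from what these plasmids produce.

So one Phobius pass is enough. I will recommend testing the medium for constructs that have a signal peptide and no membrane span. Those with only the N-terminal helix go down as probably membrane-bound, to be sought in the cell pellet. I am leaving all the sequences as they are and sending over the two lists.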